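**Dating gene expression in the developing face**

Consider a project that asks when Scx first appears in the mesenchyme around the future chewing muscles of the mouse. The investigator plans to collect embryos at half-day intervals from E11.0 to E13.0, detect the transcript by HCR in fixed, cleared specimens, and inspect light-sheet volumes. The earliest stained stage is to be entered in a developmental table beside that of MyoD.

Such dates should come from fresh-frozen sections. Cleared whole mounts miss the low facial Scx that sections reveal at E11.5, and the jaw remains negative even when doubled probe stains ribs and limb clearly.

Freeze unfixed embryos in OCT, including stages that appear blank in whole mount. Cryosection, perform HCR for both genes on the slide, and image by confocal without clearing. Accept signal that lies in the target structure and exceeds an identically imaged no-probe control. Tabulate earliest detection with the method, and if the genes tie at the youngest stage, examine younger embryos before ranking them.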